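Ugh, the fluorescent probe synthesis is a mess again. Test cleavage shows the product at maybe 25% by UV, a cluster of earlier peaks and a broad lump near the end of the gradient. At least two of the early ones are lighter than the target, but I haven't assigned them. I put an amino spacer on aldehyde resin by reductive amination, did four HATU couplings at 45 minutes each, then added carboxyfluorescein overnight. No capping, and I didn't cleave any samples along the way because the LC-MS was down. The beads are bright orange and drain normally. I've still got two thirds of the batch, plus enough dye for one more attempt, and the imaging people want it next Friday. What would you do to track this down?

My best bet is two separate problems: incomplete coupling, especially onto the hindered secondary amine of the anchored spacer, and extra carboxyfluorescein esterified onto the dye's phenols. These would explain the light peaks and the late lump, respectively. Orange beads only show that some dye attached, so save your remaining dye while you check.

1. Treat 10 mg of resin with 20% piperidine in DMF for 15 minutes, repeating until the washes are nearly colourless. Wash well, cleave and compare with an untreated sample. If the lump shrinks and the product grows, esters were responsible, and you should treat the whole batch. If it persists, cleave some starting resin to look for linker debris.

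2. Assign the early peaks by mass difference, borrowing LC-MS time if necessary. Also monitor near 440 nm, where fluorescein absorbs in acidic eluent. Lighter peaks carrying dye are probably deletions, and the missing residue identifies the bad coupling. Two peaks at the target mass are normal with mixed 5/6 isomers.

3. Look for a peak 358 Da below the target, which is complete but unlabelled material. Only if that is substantial would I relabel this batch, using about 2.5 equivalents each of dye, DIC and HOBt in DMF overnight, followed by piperidine washes.

4. Cleave and purify the treated resin. Deletions can't be repaired, but imaging needs so little that even 25% crude may be enough. Ask how much they need.

5. Start a backup now, without dye. Couple the first residue twice for two hours with 4 equivalents of amino acid, 3.8 of HATU and 8 of DIPEA. If chloranil stays positive, switch to the symmetrical anhydride in DCM with a little DMF. Cap with acetic anhydride after each coupling, and confirm the full chain by test cleavage.

If you have no clean material by Tuesday, commit the dye to the backup, which leaves Wednesday for purification and Thursday for drying.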